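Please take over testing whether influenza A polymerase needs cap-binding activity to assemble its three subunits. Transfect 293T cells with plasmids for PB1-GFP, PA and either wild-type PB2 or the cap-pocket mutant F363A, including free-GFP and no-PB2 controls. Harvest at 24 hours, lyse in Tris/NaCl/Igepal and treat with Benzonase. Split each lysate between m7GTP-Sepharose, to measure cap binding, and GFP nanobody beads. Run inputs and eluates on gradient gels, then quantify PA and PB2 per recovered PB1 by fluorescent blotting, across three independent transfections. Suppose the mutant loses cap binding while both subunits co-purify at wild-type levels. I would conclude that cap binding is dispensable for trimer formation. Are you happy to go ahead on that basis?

The inference needs the mutant to have lost cap binding and the pull-down to reflect assembly, so we should ask what else could produce either result. A poorly expressed PB2 would give little signal on m7GTP beads, but the inputs would reveal that. A grossly misfolded one would be unlikely to co-purify normally with PB1. Because each lysate is split, both measurements also come from the same preparation.

The two resins do sample somewhat different populations. The cap resin can capture free PB2, whereas the nanobody selects PB2 associated with PB1. However, F363A removes an aromatic residue from the pocket itself, so assembly is unlikely to restore binding. Cap binding by polymerase without promoter RNA can also be weak, but the proposed result requires a clear wild-type signal for the mutant to lose. Two blank lanes would not qualify.

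Could we see co-purification without a trimer? Free GFP tests for sticking to the tag or beads, and Benzonase makes RNA bridging unlikely. The no-PB2 sample identifies the PB2 band and shows how much PA comes down with PB1 alone. Separate PB1–PA and PB1–PB2 pairs are formally possible, but PA and PB2 bind mainly at opposite ends of PB1, and a pocket mutation is unlikely to replace trimers with pairs while preserving both ratios.

Antibody efficiencies differ between subunits, but we compare each subunit with itself across wild type and mutant, so those factors cancel. The GFP tag is likewise shared. Overexpression could conceal a modest loss of affinity or slower assembly, although our claim is only that the trimer can form.

I'm happy to go ahead as planned. Given the result you describe, I would be fairly confident that cap binding, as measured here, is dispensable for trimer formation in 293T cells, with little risk that an artefact explains both observations.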